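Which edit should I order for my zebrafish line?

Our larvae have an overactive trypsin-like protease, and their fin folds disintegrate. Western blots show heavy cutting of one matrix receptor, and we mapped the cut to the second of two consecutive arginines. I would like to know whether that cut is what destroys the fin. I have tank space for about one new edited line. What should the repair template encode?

Best answer: Encode glutamine in place of the second arginine and keep the first. Glutamine drops the charge the enzyme recognizes while retaining similar bulk. People often take out both in case the enzyme slides over, but one change may already stop most cutting, and two can leave you with effectively receptorless fish. Bad fins would then tell you nothing.

Save some room for receptor and protease knockouts. Raise them beside wild types and homozygous edited fish with normal protease activity, then compare survival, fin sections and measured fin area. Do this even if the receptor is plentiful, reaches the membrane and dimerizes, because a defective protein can manage all three. If your fish look like receptor knockouts, don't use them for rescue. If they look like protease knockouts, ordinary cleavage probably has a job.

Then cross into your overactive line, blot the larvae, and score fins before any edit-related defects emerge. Only substantial leftover cutting justifies touching the other arginine. The support comes from a single mouse protein, so those fish controls matter.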